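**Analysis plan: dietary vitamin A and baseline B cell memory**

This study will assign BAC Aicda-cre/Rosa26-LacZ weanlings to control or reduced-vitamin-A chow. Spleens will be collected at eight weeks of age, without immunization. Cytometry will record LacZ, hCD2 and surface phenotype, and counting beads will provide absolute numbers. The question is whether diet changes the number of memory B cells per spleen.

A quick tally of mature LacZ⁺hCD2⁻ cells could present a change in early labeling as a change in memory. Young unimmunized mice of this genotype carry the label about as frequently at the splenic T2 stage as at maturity.

Because this finding varies among laboratories, we will first examine about three mice per diet, placing the reporter threshold with a Cre-negative littermate. We will tabulate labeling in CD93⁺ T2 cells, germinal center cells and mature hCD2⁻ cells outside germinal centers. We will not subtract T2 labeling from mature labeling, since the share of mature cells marked during development is unresolved.

The label-only count will be the primary outcome only if both groups show almost no T2 labeling and good germinal center labeling. Substantial T2 labeling in either group will trigger a stricter definition for both. Our initial definition will require the label plus IgG or IgA, or, on IgM⁺ cells outside the marginal zone gate, CD73, CD80 or PD-L2. We will then compare diets on that count, accepting that it omits some genuine memory.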